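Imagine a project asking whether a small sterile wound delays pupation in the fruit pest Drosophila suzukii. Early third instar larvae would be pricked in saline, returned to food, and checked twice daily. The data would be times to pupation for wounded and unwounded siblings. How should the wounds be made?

Each pupation time requires a survivor, and attributing a delay to a small wound requires that survivor's organs to be intact. In D. melanogaster of this stage, puncture in PBS can expel gut and fat body, so saline could cost you observations here too.

It follows that you should choose the medium by intact survival. If organs escape, first try pricking under mineral oil, which might prevent it. Alternate oil and saline for about 30 larvae each, handling them alike. Use oil if it leaves clearly more whole, living larvae the following day.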